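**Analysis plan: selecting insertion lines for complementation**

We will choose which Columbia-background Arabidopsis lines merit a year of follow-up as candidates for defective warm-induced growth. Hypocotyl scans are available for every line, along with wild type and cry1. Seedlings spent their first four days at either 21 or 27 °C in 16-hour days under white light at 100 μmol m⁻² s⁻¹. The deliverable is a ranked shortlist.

These seedlings were warmed from germination in bright, long days. CRY1 suppresses most of the wild-type response under that combination, leaving little for a defective line to lose. Ratios against such a small response would rank lines unreliably.

We will first compute each genotype's percent increase from mean lengths as 100 × (L27 − L21)/L21. If wild type is weak and cry1 strong, selection will await a new assay, with light, timing and photoperiod chosen jointly.

That assay will retain the lighting but give four days at 21 °C, followed by four at either temperature. Alternatives are about 10 μmol m⁻² s⁻¹ from germination, or short days, which can support a tripling in bright light. With transfer or dim light, we expect cry1 to fall below wild type in percent response. That reversal rests on one allele in one laboratory, so we will pilot both controls.

Using three biological replicates of at least 30 seedlings per group, we will rank lines by their increase divided by wild type's. Absolute lengths will accompany the ranking, since tall baselines depress percentages.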